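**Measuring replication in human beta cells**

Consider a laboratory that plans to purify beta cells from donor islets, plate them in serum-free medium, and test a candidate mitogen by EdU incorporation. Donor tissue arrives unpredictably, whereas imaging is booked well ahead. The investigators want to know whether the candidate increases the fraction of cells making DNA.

The customary approach is to let cells settle and count backward from the imaging date to schedule treatment. This can miss the period in which they respond. Purified adult rat beta cells in serum-free culture respond to methylprednisolone begun by day 3, but not on day 6, although they remain viable. Treatment maintained from day 1 keeps their DNA synthesis elevated through day 15.

Human cells may have a different deadline, since they can respond weakly when freshly plated after weeks as clusters. Early dosing is therefore a precaution here. Add candidate and vehicle after overnight attachment, renew every 72 hours until imaging, and include 10 µM EdU for the final 72 hours.

If a delay is unavoidable, split one preparation between a day 1 start and the planned start. Treat each for six days, label for the last three, and include age-matched vehicle wells. Similar responses support the delay for that compound. If neither responds, examine the cells, dose and EdU detection. If the late response is weaker or absent, adopt the early start.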